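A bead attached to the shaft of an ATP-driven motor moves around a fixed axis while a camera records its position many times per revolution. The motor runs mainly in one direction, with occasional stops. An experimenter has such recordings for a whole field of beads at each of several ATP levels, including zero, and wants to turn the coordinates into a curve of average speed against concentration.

Write the centered position as z(t) = x + iy = r exp(2πivt) + n(t), where r is orbit radius, v is speed and n is noise.

A ring appears only when r comfortably exceeds the noise. Choosing rings thus selects on radius and can reject most rotors. If wide orbits are slower by a similar factor at every concentration, Vmax falls by that factor while Km and the curve's shape survive. Extra drag could cause this, although that is unproven.

When r is small, noise throws points across the center, and the unwrapped angle loses turns. We therefore need both a selection rule and a speed estimate that tolerate such crossings.

The two-sided power spectrum of z supplies both. Rotation puts power near v on the forward side, F. Nonrotational noise has no handedness, so on average it contributes equally to F and the reverse side, R. Subtraction leaves the rotation peak, which leads to this procedure.

1. Track everything, removing pairs and jumping tracks, which violate the single-bead model.
2. Calculate the directional share of power, sum(F − R)/sum(F + R), up to half the frame rate. Avoid drift by starting at 10 Hz or 5% of typical speed, whichever is smaller.
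3. Since the model assumes sustained motion, fit a robust piecewise trend to each pausing bead's angle and retain its longest stretch above one-third of maximum speed.
4. Fit a Gaussian to that stretch's F − R. Its center estimates v.
5. Start by requiring scores of at least 0.15 overall and 0.2 while spinning, with at least 80% of the difference area in the Gaussian.
6. Without ATP, scores should scatter symmetrically around zero. Tighten thresholds until almost none of those beads pass, and estimate false positives with mirrored thresholds.
7. Average accepted speeds per concentration and fit the kinetics.

Finally, confirm that angle and spectral speeds agree on clean rings, then compare the rings' spectral speeds with those of other rotors to reveal any selection effect.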